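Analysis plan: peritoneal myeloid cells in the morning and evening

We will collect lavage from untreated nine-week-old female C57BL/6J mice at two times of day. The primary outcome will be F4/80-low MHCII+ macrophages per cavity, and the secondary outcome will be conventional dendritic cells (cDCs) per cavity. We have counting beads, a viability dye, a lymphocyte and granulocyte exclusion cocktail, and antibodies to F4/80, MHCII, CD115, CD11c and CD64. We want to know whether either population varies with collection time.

Conventional gating scores every CD115+ event as a macrophage, yet the CD11c+ portion of this F4/80-low MHCII+ population mixes monocyte-derived macrophages with likely cDCs. CD64 leaves them unresolved.

We will therefore follow surface labeling with fixation, permeabilization and RELMα staining, thresholded on a fluorescence-minus-one tube. The primary outcome will be the sum of CD115+ CD11c− cells and RELMα+ CD115+ CD11c+ cells. The secondary outcome will comprise CD115− CD11c+ cells. Double-positive cells lacking RELMα could include monocyte-derived cells yet to express it, so at both times we will tabulate them apart from either outcome, as probable cDCs.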